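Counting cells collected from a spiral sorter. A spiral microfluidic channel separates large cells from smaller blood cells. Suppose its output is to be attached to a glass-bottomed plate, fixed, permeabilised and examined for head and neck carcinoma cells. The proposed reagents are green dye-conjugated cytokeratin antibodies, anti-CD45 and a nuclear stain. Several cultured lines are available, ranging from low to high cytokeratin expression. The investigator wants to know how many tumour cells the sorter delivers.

A delivered cell is counted only if it stains. On microwell chips, directly labelled cocktails miss about 90% of low-cytokeratin lung cancer cells spiked into blood, whereas unlabelled antibodies plus a fluorescent secondary detect half to three-quarters. If these plates behave similarly, a good sorter would look inefficient.

Label the lowest-expressing line and a cytokeratin-rich line with a fixable tracker in a spare channel. Mix known numbers separately with leukocytes and stain matched aliquots both ways, using a CD45 antibody that the secondary cannot bind. Set thresholds with unspiked and no-primary controls. Count tracked cells, then calculate the fraction scoring cytokeratin-positive.

Missing tracked cells call for better recovery, and a poorly scoring rich line calls for troubleshooting staining and imaging. Otherwise, let the low line decide. If both stains fail, try an additional marker and retest.

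A student may ask, "What makes the cells go unseen, and does the advice hinge on that?" Faint signal is the likely explanation, though unconfirmed. The comparison works whatever the cause. Keep direct staining if both score similarly well, and switch if it scores much lower.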